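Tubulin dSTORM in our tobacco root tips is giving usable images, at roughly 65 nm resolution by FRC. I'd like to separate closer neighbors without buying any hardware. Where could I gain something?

Your best bet is reducing background, which usually limits precision in roots. Image cortical microtubules nearest the coverslip, tune the HILO angle and close down the field stop.

Before staining again, see what your existing data can give you:

- Correct drift by cross-correlation or fiducials. If short time blocks look sharper than the full reconstruction, drift is costing you resolution.
- Subtract a temporal median background, use maximum likelihood fitting, and reject broad spots and uncertainties above about 20 nm. Merge consecutive detections, since repeats flatter FRC.

Then choose the next change by what you see:

- If blinks are dim or overlap, use Alexa 647 in fresh, sealed oxygen-scavenging buffer near pH 8, comparing 10, 50 and 100 mM MEA. Match exposure to blink duration, usually 10 to 30 ms.
- If haze or overlap persists in whole mounts, excess dye may be responsible. Hold the primary near 1 µg/mL and compare your usual secondary concentration with 0.4, 0.1 and 0.04 µg/mL. The benefit varies between labs and may not hold in tobacco, so check that precision improves and filaments stay continuous.
- If filaments are dotted, collect 40,000 to 60,000 frames, adding 405 nm light gradually, and check wall digestion for antibody access.
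- If filaments are continuous but fat, try a directly labeled primary or a secondary nanobody. Two full antibodies broaden a 25 nm microtubule to roughly 50 to 60 nm.

Reaching 40 to 50 nm is a reasonable aim. Judge progress by filament cross-sections as well as FRC. If you need more, roughly fourfold expansion microscopy with your existing optics is an option, though wall digestion takes optimizing.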